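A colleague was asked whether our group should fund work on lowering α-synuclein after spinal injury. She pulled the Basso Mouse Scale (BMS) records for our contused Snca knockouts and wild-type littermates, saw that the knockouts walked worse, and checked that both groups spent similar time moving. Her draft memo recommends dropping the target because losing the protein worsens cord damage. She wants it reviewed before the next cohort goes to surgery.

Reading untreated scores as damage can discard a useful target. Knockouts can trail by about two BMS points despite better axon sparing and normal activity, probably because injury exposes weak dopamine drive. Before deciding, score both genotypes on days 7 and 14, inject the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally), and rescore blind after 15 minutes. Transient gains confined to knockouts, without increased movement time, suggest surviving but underdriven circuits. Evidence is thin, so include vehicle groups. Base the funding decision on histology and temporary suppression after injury.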